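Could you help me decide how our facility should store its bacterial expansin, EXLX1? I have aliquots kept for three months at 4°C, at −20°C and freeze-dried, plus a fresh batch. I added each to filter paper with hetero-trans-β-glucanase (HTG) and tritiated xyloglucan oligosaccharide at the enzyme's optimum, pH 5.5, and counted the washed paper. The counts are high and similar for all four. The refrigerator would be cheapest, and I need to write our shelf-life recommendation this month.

Your counts arise when HTG grafts cellulose onto the labelled oligosaccharide, which it does without any expansin. Only the increase over buffer reports expansin activity. At pH 5.5 that increase is insignificant, so live and dead aliquots can look alike. Stimulation is strongest at pH 4.5 and moderate at 6–6.8, for unknown reasons. Hold the recommendation until you have done the following.

1. Compare fresh expansin with buffer at pH 4.5, 5.5, 6 and 6.8, in triplicate, including inactive-HTG blanks. Phosphate shifts the pH, so adjust your succinate stocks until scaled-up mock mixtures reach each target.
2. Wet 20 mg of alkali-treated, washed paper with 20 µl of phosphate-buffered saline, with or without 400–800 ng of expansin. Add 10 µl containing HTG, 1 kBq of oligosaccharide, 0.45 M sodium succinate and 0.1% bovine serum albumin (BSA). Never omit BSA, because even dead expansin might otherwise raise counts by keeping HTG from sticking to cellulose.
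3. Incubate sealed for 24 hours at 22°C, within HTG's linear range, and stop with 30% formic acid.
4. Wash in 6 M NaOH for 12 hours at 20°C, then for one hour at 100°C, using resistant vessels and face protection. Rinse in running water overnight and scintillation-count.
5. Subtract the blanks and calculate R = counts with expansin / counts with buffer. Choose the pH with the largest reproducible R and counts well above background, probably 4.5. This choice matters most.
6. Confirm that stimulation rises with dose, survives extra BSA and vanishes when soluble xyloglucan replaces paper. Expansin without HTG should give only background.
7. Assay the stored aliquots at your chosen pH alongside a fresh dose curve, since the response need not be linear. Retained activity is the equivalent fresh dose divided by the dose added.

The evidence for this assay is narrow, and its use for stability needs validation. Check that known mixtures of fresh and inactivated expansin read correctly before assigning a shelf life.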